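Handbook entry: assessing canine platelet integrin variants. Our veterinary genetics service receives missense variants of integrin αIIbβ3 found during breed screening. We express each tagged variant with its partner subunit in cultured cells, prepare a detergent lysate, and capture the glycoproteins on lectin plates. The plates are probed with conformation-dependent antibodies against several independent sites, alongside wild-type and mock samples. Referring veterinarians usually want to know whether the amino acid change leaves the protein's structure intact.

Do not report a variant as structurally tolerated from the plate alone. Protein can bind antibodies after extraction and capture yet bind poorly while still in cell membranes. Step 4 matters most.

1. **Titrate lysate and antibodies on wild type.** Work in the linear range, because excess reagent masks partial losses. For cytometry, aim for more than five times background.
2. **Normalize and check expression.** Use 100 × (variant − mock)/(wild type − mock). Set aside variants with tag signals below about 40%, since scarcity alone reduces binding.
3. **Apply one folding rule.** Flag possible global misfolding when every conformational antibody reads below 50%. Loss at just one site may be local.
4. **Run the panel again on fixed, permeabilized cells by flow cytometry.** Keep the same rule and include variants that passed on plates, because any missed defects are among them. When sampling a large batch, include buried and conserved residues. Detergent and lectin may change which epitopes or molecules are seen, although the mechanism is unproven.
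5. **Compare by variant and domain.** Record retained in both, impaired in both, or format-dependent. Replicate the measurements so that scatter near 50% is not mistaken for disagreement. One domain can diverge sharply while the others agree.
6. **Investigate disagreements independently.** Measure surface delivery or function, because cytometry is also fallible. A functional defect shows that the residue matters without establishing misfolding.
7. **Identify local epitope changes.** An unflagged variant below 25% for one antibody and above 75% for noncompeting controls marks a candidate epitope residue. Examine a structure, since it may only support the site.

Evidence on how often formats diverge is thin, so never estimate cell results with a correction factor. If cell data are unavailable, report that binding was retained in captured lysate and that structural tolerance remains undetermined.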